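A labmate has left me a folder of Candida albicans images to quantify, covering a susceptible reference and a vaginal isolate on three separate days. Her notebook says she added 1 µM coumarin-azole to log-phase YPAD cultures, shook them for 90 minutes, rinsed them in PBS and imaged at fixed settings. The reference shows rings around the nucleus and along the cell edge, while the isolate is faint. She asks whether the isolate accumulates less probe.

Faint cells would mislead me if they had been loaded in buffer, where susceptible cells can stay dark too. These met the probe while growing in YPAD, and the reference shows the expected endoplasmic reticulum pattern. Ninety minutes is also short of the long exposures that let the drug inflate its own uptake.

I can therefore read the images at face value. I will subtract mean background from mean cell intensity per image, average within each day and compare across days. Consistently lower values mean the isolate accumulates less probe.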